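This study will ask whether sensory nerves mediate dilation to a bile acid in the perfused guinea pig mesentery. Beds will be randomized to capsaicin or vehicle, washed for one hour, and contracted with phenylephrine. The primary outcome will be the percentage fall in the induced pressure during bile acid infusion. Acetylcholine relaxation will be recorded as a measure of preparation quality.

Total acetylcholine relaxation will not establish endothelial integrity. In some vascular beds, capsaicin suppresses endothelial nitric oxide (NO) while a prostanoid conceals the deficit, so we will check this species directly.

Parallel capsaicin and vehicle beds, timed to match bile acid testing, will receive 10 µM indomethacin (15 minutes, then maintained), 70 mM KCl replacing equimolar sodium, and 100 nM acetylcholine (one minute). We will compare relaxation as a percentage of KCl-induced pressure.

If it is preserved, the usual neural interpretation will apply. If it is reduced, we will report any lost bile acid response as "capsaicin-sensitive" and require capsaicin-free confirmation before crediting nerves.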